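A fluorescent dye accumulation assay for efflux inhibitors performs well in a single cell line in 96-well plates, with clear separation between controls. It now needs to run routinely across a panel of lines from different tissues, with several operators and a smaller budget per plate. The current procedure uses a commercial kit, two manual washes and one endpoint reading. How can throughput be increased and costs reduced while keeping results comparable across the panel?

Replace the kit with bulk dye, drop the washes, and normalize every line to its own controls on each plate. Once that works, move to 384 wells, which cuts reagent use per well roughly fourfold.

For P-glycoprotein or MRP1, calcein-AM suits a no-wash assay because it only fluoresces after cleavage inside cells. Start with 0.25 to 0.5 µM in phenol red-free, serum-free buffer, after 15 to 30 minutes with inhibitor. Read from the bottom every few minutes for 30 minutes at 37°C and use the linear slope, which is less sensitive to operator timing. If reader time is limiting, take just two readings within that range. BCRP needs a different substrate, such as Hoechst 33342. If background is too high, keep one automated wash.

For 384 wells, start at 5,000 to 10,000 cells in 40 to 50 µL, using a bulk dispenser if available. Optimize density and check dye linearity once per line, then fix those settings. Without a dispenser, staying in 96 wells or using half-area plates may be cheaper once failed runs are counted.

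Include vehicle and full-inhibition wells for each line, such as 1 µM tariquidar for P-glycoprotein or 50 µM MK-571 for MRP1. Report percentage inhibition and IC50 alongside the fold difference between controls. Raw fluorescence isn't comparable because loading and esterase activity differ, and IC50 can also shift with transporter abundance. Even the fold difference may not rank lines by efflux, since fast esterases can cleave calcein-AM before it is pumped out and so narrow the window. Report lines with little separation as having no usable window. If you need to rank lines, or a narrow window conflicts with transporter expression, check once with a substrate that needs no cleavage, such as rhodamine 123 for P-glycoprotein.

Give operators shared dye aliquots, prepared compound plates and cells from banks with a defined passage range. Run your original line with a reference inhibitor curve each day, and aim for a Z′ of at least 0.5. Screening at one or two concentrations and titrating only hits saves more plates, but check those hits for fluorescence and toxicity.

Before switching, compare the old and new methods using about ten compounds, high- and low-efflux lines, and two operators over three days.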